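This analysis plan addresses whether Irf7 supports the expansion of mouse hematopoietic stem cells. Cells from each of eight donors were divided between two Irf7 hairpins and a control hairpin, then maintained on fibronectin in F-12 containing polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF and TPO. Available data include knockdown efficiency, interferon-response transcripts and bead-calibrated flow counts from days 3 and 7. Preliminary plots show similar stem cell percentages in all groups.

A quick verdict from those percentages could miss a fall in cell number, because a smaller culture can retain the same proportion of stem cells. The primary outcome will therefore be the absolute Lin−Sca-1+cKit+CD150+CD48− count on day 7.

We also considered whether the medium could conceal a requirement. That concern applies to albumin-containing formulations such as SFEM, in which differentiating cells release cytokines that may compensate for reduced basal interferon signaling. Our cultures were albumin-free and based on polyvinyl alcohol, which keeps that background low. The standard paired analysis will proceed with no additional medium arm.

After confirming knockdown, we will calculate log(Irf7 hairpin count / control count) for each donor and hairpin. We will test each hairpin's mean against zero, adjust for the two comparisons, and present back-transformed ratios with 95% confidence intervals. Day 3 counts and transcripts will be secondary outcomes.

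If both intervals exclude a loss greater than our chosen margin of 20%, we will conclude that this degree of knockdown does not materially impair expansion in this medium. Claims about repopulation would require transplantation.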